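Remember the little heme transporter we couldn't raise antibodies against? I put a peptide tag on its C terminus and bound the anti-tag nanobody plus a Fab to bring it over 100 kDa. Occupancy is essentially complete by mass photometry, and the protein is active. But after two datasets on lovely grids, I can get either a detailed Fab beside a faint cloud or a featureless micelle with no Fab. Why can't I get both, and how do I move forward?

Almost certainly the tag is acting as a flexible tether. The Fab and transporter move independently, so aligning one blurs the other, and the transporter is too small to align well alone. Full occupancy doesn't imply rigidity, and more data is unlikely to help.

1. Give the existing data one last day. Classify the Fab-aligned particles without alignment, masking the cloud. If no subset refines to show helices, change the construct.
2. Shorten the connection. Trim the disordered C-terminal residues and, if the last helix allows, continue it directly into a helical tag such as ALFA. Try five or six versions differing by one residue, since each rotates the binder about 100 degrees. Use AlphaFold to check for membrane clashes.
3. In parallel, insert BRIL between two adjacent helices away from the heme site, and add the anti-BRIL Fab. This is a better bet than the tag, because two helical junctions restrain motion more than one, though they can still bend.
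4. Before cloning, check whether a same-fold relative has a nanobody bound mainly to one short loop. If your equivalent loop is similar in length and dispensable, graft in that segment and its supporting residues without linkers, then add the nanobody, adapted for NabFab. This can be stiffer than BRIL, but is uncertain for your fold, so try both.
5. If none of these works, select synthetic nanobodies in vitro, which can succeed where immunization fails, and enlarge one with NabFab or Legobody.

Screen by size exclusion and activity with the binder attached, then collect about 500–1,000 movies on the best two. Only book a full session once you see transmembrane helices and a sharp Fab in the same 2D class.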